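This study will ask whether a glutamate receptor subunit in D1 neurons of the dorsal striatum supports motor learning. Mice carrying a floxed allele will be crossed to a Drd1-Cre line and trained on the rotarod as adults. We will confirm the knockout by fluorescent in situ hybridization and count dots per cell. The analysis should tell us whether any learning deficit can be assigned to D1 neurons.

Expression will be measured in D2 as well as D1 neurons, since loss in the intended cells says nothing about their neighbors. In the adult male accumbens shell, one GENSAT Drd1-Cre line takes floxed Sulf1 mRNA below threshold in most cells of both types. Whether this extends to our gene and region is unsettled, so we will check.

Sections from three conditional, three Cre-negative and three germline-null mice will be processed together with probes for the deleted exons, Drd1 and Drd2. A blinded scorer will record dots per cell and the fraction positive, using a threshold set from controls and nulls. If those references overlap, we will improve the assay first.

Any D2 loss will be followed up by quantifying excision in sorted D2-only cells and testing tail DNA for germline deletion, because staining cannot separate a deleted gene from a downregulated one.

We will call the knockout selective in this region if D1 cells match nulls and D2 cells match controls. If both populations fall, we will report any deficit without assigning it to D1 neurons alone.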